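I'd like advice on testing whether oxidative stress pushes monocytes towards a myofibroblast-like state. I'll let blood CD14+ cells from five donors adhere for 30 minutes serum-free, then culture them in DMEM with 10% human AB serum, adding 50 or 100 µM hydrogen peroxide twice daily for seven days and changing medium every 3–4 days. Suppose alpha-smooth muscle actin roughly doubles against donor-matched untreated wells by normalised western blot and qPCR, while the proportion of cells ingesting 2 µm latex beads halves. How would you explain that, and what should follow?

The first consideration is the exposure that the cells actually receive. A 50–100 µM dose supplies roughly 50–200 fmol per cell at 0.5–1 million cells per mL. Cells and serum consume peroxide over minutes to perhaps an hour, and if the DMEM contains 1 mM pyruvate, that alone gives a half-life of roughly five minutes. With twelve hours between doses, the treatment is fourteen short pulses without accumulation. Additions between medium changes total 0.3–0.8 mM, so the higher dose could consume much of the pyruvate, making later pulses somewhat longer.

Toxicity is the main competing explanation, since fresh monocytes are sensitive to oxidants. Some loss is plausible, especially at 100 µM. However, simple cell loss would not double normalised actin protein and transcript. Selection would require losing at least half the cells while sparing the actin-rich ones, and halving phagocytosis through dying cells would require about half of those still attached to be incapacitated. Brief pulses in 10% serum make this less likely, particularly at 50 µM, and monocytes become more resistant as they mature.

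The likeliest explanation is therefore that repeated oxidant signalling, possibly through p38 MAPK or autocrine TGF-β, shifts the cells away from phagocytic macrophage maturation towards a partial myofibroblast-like state. Doubling a low baseline does not establish full conversion. Next should come viable cell counts and bead scoring in live cells, with staining to see whether the same CD45-positive cells gain actin stress fibres and lose uptake. Collagen I production and gel contraction would test function, while catalase and pathway inhibitors would test the mechanism.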